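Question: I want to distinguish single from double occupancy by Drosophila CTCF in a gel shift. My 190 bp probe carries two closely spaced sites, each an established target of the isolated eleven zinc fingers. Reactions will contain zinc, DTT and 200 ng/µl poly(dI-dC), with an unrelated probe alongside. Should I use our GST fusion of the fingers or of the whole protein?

Best answer: Nonspecific sticking is the usual fear with multiple bands, but your competitor and unrelated probe cover that. What gives me pause is letting a piece speak for the whole, since missing neighbours can supply contacts or maintain shape. A nanobody, for instance, can recognise two paired histones on a blot and ignore each alone. Likewise, fly CTCF's fingers miss some sites that the whole protein shifts.

That can only mislead you at a site the fingers fail to bind, however, and they are known to bind both of yours.

Use the fingers. They remain suitable for their established sites, and can resolve one and two bound molecules as separate bands. Incubate for 15 minutes at room temperature and run your native gel in the cold.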